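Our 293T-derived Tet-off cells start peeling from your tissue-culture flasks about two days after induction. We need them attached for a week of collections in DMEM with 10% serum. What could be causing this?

Most likely, the naturally weak grip of 293T cells is failing as the layer becomes overcrowded, helped along by any induction washes and whatever you're expressing. I'd first try inducing at a lower density, skipping the washes if your dox level allows, and coating the flasks.

- Crowded cells peel in sheets, often with yellow medium. Induce at about 60 to 70% confluence and change the medium daily.
- The induced product may be toxic, which also fits the timing. VSV-G, if your line makes it, causes fusion and rounding, especially in acidic medium. Frequent feeding helps, but coating won't prevent cell death and may do little for lentiviral producers.
- Handling strips patches where liquid lands, and rinsing can loosen the layer. At about 1 ng/mL dox, dilution is usually enough to induce: drain, pipette warm dox-free medium against the opposite wall, and change it the next day. If you use much more dox or expression lags, wash gently with warm medium or PBS with calcium and magnesium.

To coat, cover the surface with 50 to 100 µg/mL poly-D-lysine for an hour, then rinse thoroughly with sterile water, because free polymer is toxic.

To separate the causes, compare coated and uncoated wells with and without dox, handling them all identically. Peeling in both uncoated groups suggests density or handling, while peeling only without dox implicates expression. Trypan blue will show whether freshly lifted cells are still alive.

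If live cells keep detaching, try fibronectin or an enhanced attachment surface such as CellBIND. If they're dying, cover the week with two staggered batches.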